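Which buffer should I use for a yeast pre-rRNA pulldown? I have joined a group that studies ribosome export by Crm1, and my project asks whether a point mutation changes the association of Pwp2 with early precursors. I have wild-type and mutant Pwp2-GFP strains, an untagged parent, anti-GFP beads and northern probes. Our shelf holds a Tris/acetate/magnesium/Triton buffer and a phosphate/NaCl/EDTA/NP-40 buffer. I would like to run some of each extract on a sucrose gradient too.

Most people would start with the Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100 buffer, and you should too.

That mixture can cause trouble when the goal is to catch Crm1 on pre-ribosomes. The exportin may reach the beads while all its associated pre-rRNAs, even 35S, stay at background. Such experiments call for phosphate and NaCl with EDTA, fluoride, vanadate and 0.2% NP-40. Your tag, however, is on Pwp2, an ordinary 90S assembly factor, and nothing you are measuring requires an exportin to stay bound. You can follow the routine procedure.

1. Grow all three strains to the same density in log phase, and chill them for five minutes with 0.1 mg/ml cycloheximide.
2. Break the cells in the cold Tris buffer with protease and RNase inhibitors, and clear the lysates by centrifugation.
3. Match the extracts by A260. Reserve some of each for input RNA and some for the gradient.
4. Incubate the remainder with 25 µl of anti-GFP beads for two hours at 4°C, then wash four times in the same buffer.
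5. Blot one fifth of the beads for GFP, since the mutation might change how much protein you recover.
6. Extract RNA from the other four fifths and probe it beside the inputs. Wild-type Pwp2 should enrich 35S and 23S over the untagged parent. It should not enrich 20S, 27S or 25S, which belong to later stages.
7. Compare the fraction of input 35S recovered by mutant and wild type, allowing for bait recovery, and repeat with independent cultures.

Keep magnesium in your gradients as well. EDTA removes the magnesium that ribosomal particles need for their structure, so the other bottle would make sedimentation harder to interpret.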